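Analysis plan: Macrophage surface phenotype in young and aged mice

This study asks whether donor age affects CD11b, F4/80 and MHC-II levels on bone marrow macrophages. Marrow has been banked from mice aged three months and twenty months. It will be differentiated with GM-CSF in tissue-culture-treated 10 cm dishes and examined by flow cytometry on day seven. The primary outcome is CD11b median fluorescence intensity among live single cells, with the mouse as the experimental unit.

Cells will be harvested with ten minutes of room-temperature Accutase followed by gentle scraping, and digestion will never be warmed or extended. Continuing at 37°C causes a partial loss of CD11b staining, probably proteolytic, while leaving roughly half of these cells attached. A shared protocol would not necessarily cancel this error, because young and aged cultures may lose unequal amounts.

Collection will begin with a rinse in calcium- and magnesium-free PBS. The operator will add 4 mL of Accutase and start a timer. At ten minutes, loosened cells will be pipetted into cold medium with 10% serum. Remaining cells will be scraped into cold PBS, the dish will be rinsed, and all fractions will be pooled. Samples will be centrifuged at 300 × g for ten minutes, washed, and stained with a panel that includes a viability dye.

Validation will precede the age comparison, since these conditions have limited supporting evidence and the loss may depend on the antibody. Parallel dishes from both ages will be held in EDTA on ice for 15 minutes and scraped. For each mouse and marker, we will calculate the following within matched live-cell gates:

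Retention = median intensity after Accutase / median intensity after EDTA.

If retention is below one by more than the variation among replicates, we will shorten digestion or use EDTA for both groups. Ages will then be compared using one value per mouse from the accepted harvest.

Viability and subset proportions will also be compared between harvests, because room-temperature Accutase can still moderately affect F4/80 and subset frequencies. Roughly 30% of reference cells are expected to die, so the reference may underrepresent some subsets. Density-gradient debris removal will be used if needed.

Trypsin is excluded because it markedly lowers F4/80. Dish type will be fixed and reported, as untreated plastic raises MHC-II and shifts subset proportions.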